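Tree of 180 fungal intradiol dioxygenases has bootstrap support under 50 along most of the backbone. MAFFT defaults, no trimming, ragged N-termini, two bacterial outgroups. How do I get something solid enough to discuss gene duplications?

Fix the alignment first. Remove fragments, check suspect gene models, cut to the dioxygenase domain, realign with MAFFT L-INS-i and trim gently with ClipKIT. Check that the two tyrosine and two histidine iron ligands line up.

Drop the bacterial outgroups, whose long branches may destabilise the backbone. Run IQ-TREE with ModelFinder and 1,000 replicates each of ultrafast bootstrap and SH-aLRT, trusting nodes that reach 95 and 80, respectively. Then root by reconciliation with a species tree in Notung or GeneRax.

One short domain may never resolve the backbone. If so, collapse weak nodes and analyse each supported subfamily separately, with its closest fungal relatives as outgroup. Two supported sister clades containing overlapping species are good evidence for a duplication, whatever happens deeper in the tree.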